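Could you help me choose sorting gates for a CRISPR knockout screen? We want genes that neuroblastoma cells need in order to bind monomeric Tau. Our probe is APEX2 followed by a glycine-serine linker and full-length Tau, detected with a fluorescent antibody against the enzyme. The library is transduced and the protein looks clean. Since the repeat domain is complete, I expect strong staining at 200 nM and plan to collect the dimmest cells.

A gene list from that sort could be mostly noise, because even unedited cells will probably stain near background. N-terminal APEX2 can abolish Tau binding despite complete repeats, apparently by hiding a nearby binding region. Make the C-terminal fusion first. Since the evidence comes from one cell line, titrate both orientations and free APEX2 on your parental cells at matched concentrations around 200 nM, keeping everything cold. Subtract the free enzyme signal, and set your gates using the fusion whose net staining grows with dose.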